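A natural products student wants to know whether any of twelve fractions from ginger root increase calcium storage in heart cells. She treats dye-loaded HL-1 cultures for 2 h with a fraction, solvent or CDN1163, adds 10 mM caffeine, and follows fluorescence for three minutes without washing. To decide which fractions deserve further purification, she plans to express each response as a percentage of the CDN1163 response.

**Why might her scale mislead?**

Besides raising the peak, CDN1163 can prolong half-decay dose-dependently, by tenfold or more. Slower clearance may inflate her reference, making useful fractions look weak.

**What should she calculate instead?**

With ΔF as peak minus baseline, she needs 100 × ΔF / mean same-plate solvent ΔF. For every well, she should also time the fall from the peak halfway back to baseline.

**What would marked slowing mean?**

It flags a possible off-target effect, since other SERCA activators leave decay fast. Na⁺/Ca²⁺ exchanger inhibition is plausible but unproven without direct measurement.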